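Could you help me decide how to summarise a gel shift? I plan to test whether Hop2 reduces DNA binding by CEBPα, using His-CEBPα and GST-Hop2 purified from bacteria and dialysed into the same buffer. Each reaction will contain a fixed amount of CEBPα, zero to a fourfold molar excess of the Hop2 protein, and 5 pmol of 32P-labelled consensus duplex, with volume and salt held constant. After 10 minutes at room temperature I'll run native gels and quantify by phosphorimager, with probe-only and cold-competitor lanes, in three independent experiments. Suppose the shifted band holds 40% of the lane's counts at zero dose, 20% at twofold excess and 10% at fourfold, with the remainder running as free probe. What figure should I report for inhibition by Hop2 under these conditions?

If your figure proved misleading despite good controls, the likeliest source would be something added along with Hop2, since neither probe-only nor cold-competitor lanes test that preparation. It brings GST and possibly bacterial nucleic acid. GST would have to disable most of the CEBPα at only fourfold excess, which is unlikely for a tag with no expected affinity for it or for DNA. Trace nonspecific nucleic acid would also struggle to outcompete a substantial 5 pmol of consensus duplex. An equimolar GST-only lane would confirm the attribution, and I would expect it to stay near 40%.

Hop2 could also bind the probe itself, but it would have to sequester much of that DNA. Your lost counts return to the free band, with no extra complex or material in the wells, so there is no sign of this.

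Report 75% inhibition at fourfold molar excess of GST-Hop2, calculated as 1 − 10/40, and 50% at twofold excess. Give the underlying bound fractions of 40%, 20% and 10%, with the variation across experiments. State the protein and probe concentrations and the 10-minute incubation, because the half-inhibitory ratio describes this assay and is not a binding constant.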